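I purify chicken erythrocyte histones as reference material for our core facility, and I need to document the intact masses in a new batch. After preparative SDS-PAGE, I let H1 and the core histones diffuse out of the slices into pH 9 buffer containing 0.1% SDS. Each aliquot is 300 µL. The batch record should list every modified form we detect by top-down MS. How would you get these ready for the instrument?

I would precipitate with trichloroacetic acid (TCA). Ordinary acetone precipitation from such an alkaline solution could spoil your record twice over: H1 may go undetected, and artificial peaks at +98 Da intervals may be listed as modifications. You cannot count on an ice bath or a shorter incubation to stop that.

Add 100 µL of 100% (w/v) TCA per aliquot, drop by drop, for roughly 25%. Invert, hold on ice for 30 minutes, and collect the precipitate at 10,000 × g for 10 minutes. Reserve acetone for two ice-cold 500 µL washes of the acidified pellet, each followed by 5 minutes at 16,000 × g. Keep every spin at 4 °C. Air-dry for 20 minutes, take up in 100 µL of LC-MS water, and vacuum-dry before adding 50 mM ammonium acetate, pH 9.

The evidence is modest, so compare a processed portion with your starting material, looking for retained H1 and no added satellites. Since TCA favors H1 over H4, measure each family's recovery before reporting batch composition.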